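Microarray analysts naturally assume that a higher score threshold gives a better list of DNA gains and losses. But scores grow with the number of probes covered, so short, real variants vanish while long artifacts survive.

Fisheries analysts likewise recognise a port call by a position transmitted inside the harbour. Transmitters can fall silent there, so real calls disappear and trips merge. Each rule recognises only cases that leave the typical record.

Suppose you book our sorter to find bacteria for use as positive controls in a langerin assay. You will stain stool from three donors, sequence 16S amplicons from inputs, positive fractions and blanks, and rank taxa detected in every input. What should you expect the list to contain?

Here too, candidates need a particular record before anyone examines them, and real cases with faint records drop out. A scarce binder resembles the short variant. A binding cell introduced during sorting, like the silent vessel, leaves no entry where you look. Expect common residents, with some potentially useful controls missing.

Travel times can reconstruct a port call, but a pseudocount would simply dictate your enrichment score. We advise keeping an unscored list of taxa undetected in inputs but recurring across donors' positive fractions. Include skin and environmental organisms, which can bind specifically wherever they came from. Demote those at similar levels in reagent or sheath-fluid blanks. Culture candidates from both lists, and choose controls whose staining falls with 20 µg/mL mannan and, separately, 10 mM EGTA.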